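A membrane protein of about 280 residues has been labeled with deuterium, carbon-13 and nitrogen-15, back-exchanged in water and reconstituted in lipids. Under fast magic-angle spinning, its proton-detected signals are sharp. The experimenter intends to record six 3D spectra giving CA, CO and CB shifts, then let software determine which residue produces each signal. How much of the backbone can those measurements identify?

Each spectrum labels a carbon only by its amide frequencies. When amides coincide, their carbons become interchangeable, so several neighbors fit. Automation may therefore assign only a quarter of this chain.

Removing that ambiguity requires either observing two carbons together or identifying neighbors through nitrogen. From the outset, schedule the six spectra plus one pair: 4D (H)COCANH and (H)(CO)CACONH, or 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either may roughly double coverage, with little gain from further spectra. Evidence for these proportions is limited, so check by assigning with and without your pair.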